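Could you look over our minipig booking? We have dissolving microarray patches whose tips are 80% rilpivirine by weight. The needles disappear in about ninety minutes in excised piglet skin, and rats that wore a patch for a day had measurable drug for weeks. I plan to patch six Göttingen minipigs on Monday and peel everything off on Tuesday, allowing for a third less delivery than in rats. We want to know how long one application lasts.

Leave the removal day open. Tips packed with poorly soluble drug may take days to release in a live minipig, probably because less water reaches them than in soaked skin. On Tuesday you could peel off nearly the whole dose.

First compare removal on Tuesday, Wednesday and Friday. Put each patch under the microscope, measure its remaining drug, and follow plasma before and after peeling. Book the earliest tolerated day when tips are absent, leftover drug has stopped falling and plasma drug persists. Two days is only a thinly supported starting guess.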